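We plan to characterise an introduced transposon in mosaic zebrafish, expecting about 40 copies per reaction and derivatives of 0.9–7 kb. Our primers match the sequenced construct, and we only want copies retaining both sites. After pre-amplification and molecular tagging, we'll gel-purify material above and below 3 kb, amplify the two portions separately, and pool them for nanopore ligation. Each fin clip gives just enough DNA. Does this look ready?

Best answer: Primer mismatch would be the usual concern, but you know the sequence that you're targeting.

I'd question separating the competitors before seeing whether they can coexist. The case for doing so generally comes from projecting an assumed growth advantage over many rounds. Small errors in that assumption multiply, and the projection leaves out what periodic cleanup might do. Your 7 kb copies may be in less danger from the 0.9 kb ones than from gel extraction, which could remove rare derivatives altogether.

For proviruses in human DNA, splitting the PCR into four purified ten-cycle rounds keeps 0.7–10 kb products and makes enough for ligation, probably through fresh reagents and the clearing of primer artifacts. I suspect that this carries over to fish, so test it on an expendable sample first. Amplify all the tagged material with ten-minute extensions at 65°C. Between rounds, use 1.0× beads, elute in 30 µl, and put 10 µl into new mix. Compare the deduplicated lengths with a few limiting-dilution products, and bring back the gel step only if the long forms drop out.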